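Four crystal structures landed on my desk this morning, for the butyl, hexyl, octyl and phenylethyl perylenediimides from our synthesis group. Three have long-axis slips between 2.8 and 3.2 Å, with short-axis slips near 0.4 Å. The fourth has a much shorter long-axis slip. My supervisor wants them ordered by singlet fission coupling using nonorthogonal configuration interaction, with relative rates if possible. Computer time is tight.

The biggest decision is where I cut the chains. Hydrogen caps are tempting because excitation energies barely change, but those first three packings probably put chain hydrogens over the partner's π core. That can change a coupling up to about twofold, in either direction, and reverse my order. Methyl misses the same contacts, so its agreement with hydrogen would prove nothing.

1. I will view every dimer intact and mark chain atoms near the neighbouring core.

2. I will keep each contacting chain through those atoms, with ethyl as the minimum, oriented to reproduce the contacts. Slips and spacing stay at their crystal values. If the fourth dimer has no contacts, hydrogen should give an approximate coupling, usually within about 10 meV.

3. I need ground, excited singlet, triplet, cation and anion states for the monomers. I can start with CASSCF(8,8).

4. I will mix both charge-transfer configurations into the singlet excitations and, separately, into the triplet pair, since omitting them typically leaves the coupling about ten times too small. Then V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), with H and S the Hamiltonian and overlap elements of the resulting initial and final states. I must evaluate both exciton combinations, because the dark one may couple far more strongly.

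5. For each packing with contacts, I will compare capped and fully substituted couplings at one affordable level. If they differ, I will lengthen the cap and repeat, then reuse the model that passes. This deserves my computer time, because ethyl has scarcely been checked against larger groups and the contact explanation is inferred from geometry.

6. I will rank two crystals only if their difference clearly exceeds the leftover truncation error. For rates I will compare V² exp(−ΔE/2kT), where ΔE is the triplet-pair energy minus the singlet energy, including dynamic correlation. Hydrogen caps are reasonable for those energies.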